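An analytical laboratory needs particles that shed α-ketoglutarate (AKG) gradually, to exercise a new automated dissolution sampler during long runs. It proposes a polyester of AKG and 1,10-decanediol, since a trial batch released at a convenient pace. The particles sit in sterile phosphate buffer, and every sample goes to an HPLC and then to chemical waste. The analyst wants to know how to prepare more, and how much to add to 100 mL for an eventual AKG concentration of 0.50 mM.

The AKG signal comes from ester hydrolysis. Each repeat unit forms from one AKG and one diol with the loss of two waters, so complete breakdown returns equal molar amounts of both.

That equality causes trouble when living cells engulf the particles. Decanediol particles can suppress osteoblast differentiation and amplify macrophage inflammation, which makes better-tolerated 1,8-octanediol the starting choice for bone cultures. Here, however, the products meet only buffer and an instrument. There is no biological response to reverse, so choosing decanediol for its release rate is correct.

The quantities follow from the mass balance.

1. AKG weighs about 146 g/mol and decanediol about 174 g/mol. An equimolar melt therefore needs 1.19 g of diol per gram of AKG.
2. Chain length and particle size can affect release. Repeat the trial batch's heating, vacuum, purification and emulsification conditions, then wash and dry the particles and confirm that their size matches.
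3. Subtracting the two waters gives a repeat-unit mass of 146 + 174 − 36 = 284 g/mol, neglecting chain ends.
4. Each repeat unit supplies one AKG, so the maximum concentration in mM equals the particle concentration in µg/mL divided by 284.
5. Reaching 0.50 mM thus takes 0.50 × 284 = 142 µg/mL, or 14.2 mg in 100 mL.
6. Calibrate the HPLC with AKG standards in the same buffer, and take a sample at time zero to reveal any residual monomer.
7. At each later time, multiply the measured concentration by the vessel's current volume and add the AKG removed in earlier samples. Divide by the 50 µmol available to obtain the fraction released.

The target is a ceiling reached only on complete hydrolysis, and AKG still bound in soluble fragments will not count toward the free AKG peak. Hold temperature and pH steady, and verify the sampler against manual samples drawn at the same times. The laboratory can proceed with its proposed polymer.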